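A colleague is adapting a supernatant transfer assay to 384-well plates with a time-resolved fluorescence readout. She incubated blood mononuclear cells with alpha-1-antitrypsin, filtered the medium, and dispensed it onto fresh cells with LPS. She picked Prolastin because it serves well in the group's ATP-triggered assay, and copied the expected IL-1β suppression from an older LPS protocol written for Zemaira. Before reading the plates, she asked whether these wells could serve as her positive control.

These wells will probably show little or no suppression. With LPS, filtrate activity follows the protein's free Cys232 thiol, which is plentiful in Zemaira after its reducing purification step and scarce in Prolastin. ATP-triggered assays favor oxidized protein, so they point to the wrong product here. Before borrowing any effect size, she should measure thiols fluorimetrically in each buffer-exchanged lot, subtract the blank, and divide by protein molarity. Her positive control should match a known active lot. Because the supporting evidence is limited, she should confirm it alongside Prolastin in the same donors.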